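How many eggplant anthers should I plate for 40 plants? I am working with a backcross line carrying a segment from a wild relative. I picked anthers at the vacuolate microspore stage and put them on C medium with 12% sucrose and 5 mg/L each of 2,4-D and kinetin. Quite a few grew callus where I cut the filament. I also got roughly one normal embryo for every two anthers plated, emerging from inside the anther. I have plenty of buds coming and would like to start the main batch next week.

Stay with C medium and plate about 200 anthers.

The medium becomes a concern when correctly staged anthers give callus and no embryos, as can happen in backcross material. More plates are then unlikely to help, and it is worth trying auxin-free, half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. Your line already gives a normal embryo for every two anthers, so you have no reason to switch. The callus at the cut filament is somatic tissue, and you can simply leave it out of your counts.

Expect roughly four in ten normal embryos to become acclimatised plants, until you have a survival figure of your own. Forty plants therefore need about 100 embryos. Dividing that by your yield of 0.5 normal embryos per plated anther gives 200 anthers. Add a margin for contamination.

Check the regenerants by flow cytometry, and expect many to be haploid. Diploids can arise by spontaneous doubling or from donor tissue, so test them with markers that are heterozygous in the donor.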